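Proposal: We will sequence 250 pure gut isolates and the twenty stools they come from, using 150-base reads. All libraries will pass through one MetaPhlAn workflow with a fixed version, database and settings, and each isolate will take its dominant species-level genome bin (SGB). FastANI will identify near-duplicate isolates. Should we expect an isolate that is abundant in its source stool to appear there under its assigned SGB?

Review: Matching two tables by name can mislead when the names were awarded on different evidence. Isolates labelled by whole-genome similarity sometimes belong, a whole bin at a time, to a different SGB in MetaPhlAn's marker-based output, and so look absent from their own source.

That requires two naming methods, and this proposal has one. FastANI only finds duplicates, while the same markers and settings name both the isolates and the organisms in stool.

You should therefore expect abundant isolates to appear under their assigned SGBs, although rare ones may fall below detection. Join the tables on the printed identifiers as planned.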